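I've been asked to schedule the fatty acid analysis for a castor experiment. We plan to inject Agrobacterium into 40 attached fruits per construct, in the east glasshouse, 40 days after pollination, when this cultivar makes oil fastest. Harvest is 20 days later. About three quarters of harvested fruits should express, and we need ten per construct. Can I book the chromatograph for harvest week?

My booking depends on wounded, developing tissue staying alive for weeks. Tissue injured too young can die before it is measured, possibly because its cells are still dividing. Castor seeds injected at 20–30 days nearly all abort, which would leave me nothing to run.

That takes young seeds, though, and ours will be at 40 days, the recommended age. The ordinary loss there is 50–60%, so 40 fruits should give 16–20 survivors, of which 12–15 express. That covers our ten. I'll keep the age and numbers as they are, and book harvest week.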